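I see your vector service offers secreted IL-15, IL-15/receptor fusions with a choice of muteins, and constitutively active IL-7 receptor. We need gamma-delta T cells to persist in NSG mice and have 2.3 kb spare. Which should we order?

I would order the IL-15/receptor fusion with wild-type IL-15, assuming the receptor portion is membrane-bound IL-15 receptor alpha. NSG mice supply no human IL-15, both Vδ1 and Vδ2 cells respond well to it, and tethering concentrates the support on your engineered cells. These fusions are typically about 1.2 to 1.5 kb, so one should fit behind a 2A peptide, though a second promoter or large marker could use up the remainder. Confirm the exact insert size before ordering.

The alternatives suit narrower purposes:

1. Secreted IL-15, at about 0.5 kb, is better if transduction is low or you need room for a marker. It supports untransduced neighbours and has been used in gamma-delta cells, but brings more systemic exposure and risk of toxicity.
2. Constitutively active IL-7 receptor should also fit, and is useful if you must avoid stimulating bystanders. Most of the evidence comes from alpha-beta cells, so I would test it alongside IL-15 first.
3. A mutein fusion is worth trying if wild-type signalling proves too strong or weak. Higher affinity does not necessarily improve persistence, so include an attenuated mutein in either case and compare survival without cytokine. When IL-2 is tethered to its signalling beta chain, a weak variant can outperform a potent one, though this may not carry over to IL-15, especially on receptor alpha.

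Before the main study, wash out cytokines and follow viable counts and the transduced fraction for two to three weeks. The engineered cells should outlast the control and still kill targets, even if they expand little without stimulation. Then pilot four or five mice per group with around 5 to 10 million cells intravenously. Track human CD45 and gamma-delta TCR in blood weekly, and check spleen, marrow and liver at four to six weeks, because blood alone can underestimate persistence. If it remains poor, human IL-15 transgenic NSG mice are a good fallback.

Deplete residual alpha-beta T cells before infusion, ideally to below 1 percent. They also benefit from IL-15 and can expand, cause graft-versus-host disease, and look like successful persistence if you rely on luciferase or CD3 alone.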